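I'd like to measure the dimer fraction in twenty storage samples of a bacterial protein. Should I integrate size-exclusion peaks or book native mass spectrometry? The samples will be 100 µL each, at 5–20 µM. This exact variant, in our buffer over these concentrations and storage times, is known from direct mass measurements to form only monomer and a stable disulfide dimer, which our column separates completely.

Naming peaks by position does invite mistakes. In anion-exchange analysis, something probably released by glass vials elutes with arginine and inflates its reading. Similarly, a compact hexamer can elute as an expected tetramer, especially misleading when a strain's extra cysteine has changed the assembly.

Such confusion needs another species capable of occupying the peak. You have none: the possible forms are established for your own sequence and conditions, and each elutes separately. The stable covalent dimer will also survive dilution on the column.

Use size exclusion. Load equal volumes in your usual buffer, keep absorbance at 280 nm within the linear range, and divide the dimer area by the sum of both areas. Report that as the fraction of subunits in dimers.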